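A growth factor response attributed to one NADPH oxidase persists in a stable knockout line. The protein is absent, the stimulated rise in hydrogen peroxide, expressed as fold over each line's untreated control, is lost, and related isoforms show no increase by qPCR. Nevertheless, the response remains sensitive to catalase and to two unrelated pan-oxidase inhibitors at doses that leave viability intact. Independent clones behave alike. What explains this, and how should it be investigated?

The likeliest explanation is that another oxidase supplies the peroxide, and basal production is enough. Losing the fold rise doesn't mean losing peroxide: the knockout could have a normal or raised baseline. First replot the raw data, then measure absolute, catalase-sensitive production per cell in parental and knockout lines, with and without growth factor.

qPCR cannot exclude compensation, because several isoforms are controlled by subunit assembly or calcium. After NOX4 loss, for example, NOX1 can sustain high basal output with unchanged expression, possibly because their shared subunit p22phox rises. This doesn't hold in every cell type, so blot p22phox and the other partners, then transiently silence each expressed isoform in the knockout, looking for both peroxide and the response to fall. Deplete p22phox to test NOX1 to NOX4 together, and target NOX5 or the DUOXs separately if expressed. A brief or local burst could also escape a bulk assay, so follow the first minutes with a targeted HyPer7 sensor.

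Shared inhibitor artefacts are less likely, although many of these compounds scavenge oxidants or hit other flavoproteins. If oxidase depletion does nothing, use inactivated catalase as a control and test mitochondria with site-specific suppressors of electron leak.

To distinguish a permissive role from a signalling one, titrate glucose oxidase into inhibitor-treated cells to restore basal peroxide. Rescue only when growth factor is present supports a permissive role.

Finally, deplete the original oxidase acutely in parental cells, alone and with the candidate, using knockout cells as the off-target control. If single depletion blocks the response, the stable lines have adapted, which independent clones can do reproducibly. If only the combination does, the two are redundant. If neither does, the enzyme is probably dispensable, though other sources may remain.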